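In whole-cell recordings from cultured cells expressing the serotonin transporter, high-affinity lipophilic amine substrates can give small steady-state currents, bell-shaped concentration-response curves and a washout rebound at pH 7.4. Even at pH 5.5, their currents can decay slowly in plain buffer, so an ordinary washout falsely suggests slow release during forward transport.

The distortions depend on external pH, and the slow decay at pH 5.5 comes from rebinding. The amine probably enters the cell in its neutral form, which acid suppresses, then inhibits from inside and leaks back out. It might instead linger in the membrane or tubing, and acid might also act on the transporter. In any system, buffer washout alone cannot separate slow release from rebinding.

Where curves are distorted, record at external pH 5.5, replacing 10 mM HEPES with 10 mM MES and keeping the pipette at pH 7.2. This gives larger currents and saturating curves, but some rebound can remain and Km can roughly double. Run serotonin at both pH values.

To measure decay, use high internal potassium and switch directly into 100 µM cocaine at pH 5.5, exchanging solution within 100 ms. Treat serotonin identically and fit single exponentials. After a low, nearly saturating amine concentration, such as 1.5 µM, this removes the slow tail and decay matches serotonin's. Repeat at 15 µM, where decay can remain somewhat slower. A matching rate sets only a lower limit on the off-rate from the inward-facing state. Neither tight binding nor slow peak recovery with high internal sodium validates a slow washout, so report each rate with its ionic conditions.

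The full pattern holds for naphthylpropane-2-amines at the GFP-tagged human transporter in HEK293 cells, but shouldn't be assumed for other compounds or transporters. For example, p-chloroamphetamine also decays rapidly in blocker, yet gives a usable curve at pH 7.4. In similar work, include the inexpensive blocker switch by default, and adopt acid only if it helps and preserves the natural substrate's response.

Results differ between labs, so check your own setup. At pH 7.4, apply your compound and the natural substrate at a nearly saturating concentration and tenfold more. Wash into buffer, then repeat with a fast, saturating blocker. A downturn or rebound calls for trying pH 5.5, and a tail that disappears in blocker indicates rebinding.

Staying at pH 7.4 is right for serotonin alone, compounds showing no distortion, and questions about a drug's net physiological effect. If blocker removes the tail, do not report buffer decay as an off-rate. If the tail persists, lower the concentration and pH and confirm the blocker's speed before inferring slow release or a slow conformational step.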